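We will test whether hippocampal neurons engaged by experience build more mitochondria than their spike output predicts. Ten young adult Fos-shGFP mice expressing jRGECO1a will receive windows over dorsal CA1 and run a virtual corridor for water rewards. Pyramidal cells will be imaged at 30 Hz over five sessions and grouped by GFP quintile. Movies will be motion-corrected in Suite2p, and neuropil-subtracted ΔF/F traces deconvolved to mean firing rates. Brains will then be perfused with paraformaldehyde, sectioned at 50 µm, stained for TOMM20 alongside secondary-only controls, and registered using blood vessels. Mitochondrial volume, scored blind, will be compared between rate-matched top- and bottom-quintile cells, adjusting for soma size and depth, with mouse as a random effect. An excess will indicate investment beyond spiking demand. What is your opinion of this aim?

Everything here depends on whether cells matched by calcium signal really fire equally, so we need to trace how that signal arises. First, window surgery can cause inflammation, and paraformaldehyde can shrink or fragment mitochondria. Both groups share those exposures within each mouse, so neither readily explains a difference. Adjusting for size and depth also handles the obvious staining biases.

The indicator deserves more attention. Besides reporting calcium, jRGECO1a buffers it, and some of the protein can form green fluorescent species that accumulate in lysosomes. Heavily expressing cells could therefore look richer in GFP while giving blunted transients. That contamination may be modest beside strong nuclear GFP, but secondary-only controls cannot reveal its effect on our live ranking.

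The larger difficulty is that deconvolution does not count spikes. In CA1, isolated spikes often go undetected, bursts register nonlinearly, and the signal per spike varies between cells. Mitochondria themselves take up calcium, so the very property we are measuring could reduce that signal. Fos-high cells may also differ in bursting and calcium handling. Even random error causes trouble: because Fos tracks activity, a GFP-high cell will probably have fired more than a GFP-low cell with the same noisy estimate. We could then find extra mitochondria in the top quintile even if mitochondrial volume followed true firing exactly. Motion correction, neuropil subtraction and a mouse random effect would not remove this bias.

I am fairly confident that the aim, as written, risks mistaking uncounted spikes for investment beyond demand. I would proceed with two changes. We should record juxtacellularly during imaging from high- and low-GFP cells in behaving mice, then carry the measured bias and scatter into the comparison, accepting only an excess larger than those errors could explain. We should also rank cells by nuclear GFP corrected for the green signal measured in indicator-only tissue. The electrical calibration matters most, because the central claim rests on it.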